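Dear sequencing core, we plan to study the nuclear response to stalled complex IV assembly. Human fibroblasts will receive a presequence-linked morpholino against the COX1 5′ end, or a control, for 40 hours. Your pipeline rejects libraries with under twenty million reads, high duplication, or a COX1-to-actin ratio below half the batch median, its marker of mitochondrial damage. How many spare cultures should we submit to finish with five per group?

Before you grow spares, note that one filter tests the same RNA that your treatment acts on. Silencing a message can change its level even without cleavage, and a filter on that level then removes samples according to how well the experiment worked.

You could lose your best-silenced cultures as "damaged" and keep those with poor delivery, which would understate the nuclear response. Spares would face the same selection.

In cultured human cells, blocking COX1 this way can produce a prompt, pronounced fall in its mRNA, with other mitochondrial transcripts steady for about two days. That pattern shouldn't be read as toxicity. It may follow from impaired translation, but the evidence from other labs is mixed, so please check your fibroblasts.

Run qPCR at 6 and 40 hours, comparing COX1 with a nuclear reference and several untargeted mitochondrial transcripts, and measure mitochondrial DNA copy number. Establish silencing by labeling new proteins under emetine, because unchanged RNA wouldn't mean failure. We'll replace the COX1 filter with one based on ND1, CYTB and ATP6, and you can then submit one spare per group for ordinary library failures.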